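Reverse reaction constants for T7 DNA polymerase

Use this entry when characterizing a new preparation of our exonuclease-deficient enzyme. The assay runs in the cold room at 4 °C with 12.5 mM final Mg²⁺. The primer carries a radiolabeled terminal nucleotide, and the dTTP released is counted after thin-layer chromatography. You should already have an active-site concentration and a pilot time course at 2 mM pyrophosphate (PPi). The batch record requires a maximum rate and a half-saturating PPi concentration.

1. Combine PPi with enzyme–DNA without magnesium, having verified that PPi needs metal to bind. Premixed Mg-PPi precipitates above roughly 5 mM, too low to define saturation.
2. Time clouding in a mock reaction. Expect about 30 seconds, but that estimate comes from one buffer and temperature.
3. Initiate with Mg²⁺ and 20 µM unlabeled dTTP. Adding metal last starts reaction and precipitation together, while dTTP blocks label reincorporation and further shortening.
4. Quench high-PPi samples within about 20 seconds, which covers several half-lives. Reactions slower than precipitation cannot be measured this way.
5. Titrate to twice Kd,app, around 12 mM, to constrain the plateau. Fit single-exponential rates to k = kmax[PPi]/(Kd,app + [PPi]).
6. Apply no metal occupancy correction. Chemistry far outpaces nucleotide release, which probably explains why reduced free Mg²⁺ matters little.
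7. Inspect the curves. Late stalling suggests precipitate, and slower early rates at high PPi warrant retesting with more Mg²⁺. Revalidate whenever PPi exceeds total magnesium.
8. Record the constants as apparent, because only pretranslocated complexes bind PPi productively and free Mg²⁺ is uncontrolled.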